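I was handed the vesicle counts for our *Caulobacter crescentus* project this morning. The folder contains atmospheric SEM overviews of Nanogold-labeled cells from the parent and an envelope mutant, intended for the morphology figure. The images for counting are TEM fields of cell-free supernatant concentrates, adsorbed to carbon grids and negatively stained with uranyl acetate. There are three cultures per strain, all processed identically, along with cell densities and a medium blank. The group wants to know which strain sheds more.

The counting images are negative-stain TEM, which settles my question about contrast. Uranyl stain pools around each vesicle on the grid, leaving a pale particle against a darker surround. Seeing it does not depend on any gold sticking to it.

I would have hesitated if I had been asked to count from the overviews. In liquid SEM, enhanced Nanogold can define the bacteria nicely while their released vesicles hardly register. For that job I would first build up membrane contrast with osmium, thiocarbohydrazide, more osmium, uranyl acetate and lead. Here the gold images only illustrate cell shape, so I have no reason to spend two days restaining.

I will proceed normally. I will hide the strain labels, set size and shape criteria, look at the blank to learn the background, and count equal areas from several grid squares. Then I will normalize each culture's count to its cell density and compare the strains. Since adsorption to grids varies, I will present the result as an approximate relative abundance and show every culture's value.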